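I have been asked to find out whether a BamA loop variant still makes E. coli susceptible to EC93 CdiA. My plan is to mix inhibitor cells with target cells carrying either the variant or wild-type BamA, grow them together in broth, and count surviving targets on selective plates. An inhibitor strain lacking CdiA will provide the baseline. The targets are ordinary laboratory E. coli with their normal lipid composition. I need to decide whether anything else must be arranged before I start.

The usual approach is to let CdiA meet BamA among E. coli's own lipids, and its flaw appears when the system is rebuilt in vesicles. In proteoliposomes made from polar lipid extract, CdiA self-cleavage can be undetectable even though both proteins work. Extract's good record in barrel folding is no guarantee for cleavage. For that assay I would use DMPC (14:0 phosphatidylcholine), with empty liposomes to measure the background.

Does that touch my job? My BamA stays in living cells, and I am counting survivors. CdiA kills E. coli with native membranes, so there is no artificial bilayer to choose and no reason to alter the cells' lipids.

What I need are the ordinary controls. I will count targets at the start and end, and compare each target strain's survival against the inhibitor with its survival against the strain lacking CdiA. The wild-type targets will show that inhibition is working that day. If they are killed and the variant is spared, I can call the variant resistant. I will run the competition as planned.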